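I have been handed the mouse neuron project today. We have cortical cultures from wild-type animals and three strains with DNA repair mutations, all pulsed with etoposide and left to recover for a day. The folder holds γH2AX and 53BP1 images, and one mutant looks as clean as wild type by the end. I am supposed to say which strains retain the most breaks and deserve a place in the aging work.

I cannot drop that clean-looking strain yet. Both stains report one signaling pathway, and a mutant could lose them with its DNA still broken, making my worst strain look best. I don't know whether that happens in these neurons, so I will run neutral comets on all four genotypes, with foci at the same dose. Across three independent preparations, I will subtract vehicle from treated mean tail moment at washout and 24 hours, scoring dying cells separately. The 24-hour excess will set my ranking, and dividing it by the washout excess will give the share remaining.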